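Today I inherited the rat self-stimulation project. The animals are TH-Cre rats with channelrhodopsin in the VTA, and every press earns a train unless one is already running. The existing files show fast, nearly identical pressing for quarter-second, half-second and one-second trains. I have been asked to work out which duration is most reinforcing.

These rats may simply be pressing flat out, which would conceal any ranking. I'll add a 1 s lockout from train offset and see which durations keep each animal pressing. That value comes from mice, and labs differ, so I must pilot it. Mice can falter at 3 s, but gradually trained rats can manage 20 s. I'll extend the wait if all rates hold and trim it if all crash. I'll also try 5–10 presses per reward, watching for collapse. That can separate 50 from 20 Hz in rats, but is unproven for duration.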